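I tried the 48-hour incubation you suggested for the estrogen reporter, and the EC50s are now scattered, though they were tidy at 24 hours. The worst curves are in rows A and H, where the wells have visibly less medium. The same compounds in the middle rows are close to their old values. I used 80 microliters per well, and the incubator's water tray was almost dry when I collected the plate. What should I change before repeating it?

This is almost certainly evaporation, and the 48-hour suggestion needed precautions against it. Refill the tray with sterile water and let the humidity recover overnight. Assuming a 96-well plate, use 150 to 200 µL per well at the same final compound and DMSO concentrations. Use only the inner 60 wells, fill the perimeter with 200 µL of sterile PBS, and keep the plate away from the door.

Run a 24-hour plate alongside, with an estradiol curve on both. If volumes hold but the 48-hour curves still scatter, check for overconfluence and try half the seeding density. Unless the extra day gives you a usefully larger window, go back to 24 hours.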